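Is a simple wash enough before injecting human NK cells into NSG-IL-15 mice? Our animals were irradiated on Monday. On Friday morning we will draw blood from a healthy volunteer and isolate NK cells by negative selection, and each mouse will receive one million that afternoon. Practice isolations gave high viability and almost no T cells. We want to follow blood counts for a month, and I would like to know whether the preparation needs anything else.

Yes, a wash is enough. An extra step is called for when NK cells have been expanded on feeders with cytokines. Those highly activated cells can cause rapid weight loss in irradiated IL-15 transgenic mice, so they are first cultured for two to four days without cytokines. Yours go from donor to mouse on the same day and have no culture-induced activation to subside. Holding them would only cost you cells. Wash them, resuspend in sterile PBS and inject on Friday, with routine weighing and your approved humane endpoints.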